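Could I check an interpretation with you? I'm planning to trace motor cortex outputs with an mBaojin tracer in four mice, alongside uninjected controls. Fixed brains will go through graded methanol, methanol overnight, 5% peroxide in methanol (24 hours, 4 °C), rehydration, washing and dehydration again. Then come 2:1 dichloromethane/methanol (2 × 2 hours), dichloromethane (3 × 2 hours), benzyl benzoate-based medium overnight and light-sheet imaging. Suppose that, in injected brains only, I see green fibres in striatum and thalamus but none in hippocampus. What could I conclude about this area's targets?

Let's first ask what this clearing chemistry was built for. Methanol, peroxide and dichloromethane protocols were developed for immunostained tissue carrying small synthetic dyes, and they rely on the label surviving dehydration and oxidation. A fluorescent protein must also stay folded, and ordinary GFP largely goes dark under this treatment. Could we be losing a projection that way?

Our label, mBaojin, is a StayGold derivative with unusually high chemical stability, so GFP is a poor guide. More decisively, we're supposing that fibres are visible in striatum and deep in thalamus, only in injected brains. That argues strongly against both wholesale quenching and autofluorescence. To erase a substantial hippocampal projection, the solvents would have to destroy the label there while sparing it in the neighbouring thalamus, and we have no reason to expect that. Partial dimming could still hide a few fine axons.

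We should also ask whether the fibres end where we see them, since cortical axons pass through striatum on their way elsewhere. Branching arbors outside the bundles would distinguish innervation from passage. If the tracer also travels retrogradely, some thalamic signal could belong to input neurons, which would show as green cell bodies. Neither is likely to overturn the reading, because both regions are established motor cortex targets.

So we can conclude that the injected area projects to striatum and thalamus, with no detectable direct projection to hippocampus. That fits the known anatomy, and the empty hippocampus is most likely real, within the sensitivity of light-sheet imaging.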